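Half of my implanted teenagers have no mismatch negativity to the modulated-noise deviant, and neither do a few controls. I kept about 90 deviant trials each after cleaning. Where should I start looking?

Start with signal to noise. Ninety deviants is thin for detecting an individual's mismatch negativity, which is often only a microvolt or two, and the missing controls point the same way. Even good recordings fail to show it in some people who hear the difference easily.

The quickest check is to overlay difference waves from odd and even trials, then estimate residual noise by averaging with alternate trials inverted. Use a cluster around Fz and FCz, filtered at about 1 to 20 Hz. If the noise is as large as the response in your better participants, those cases are inconclusive. Look at the response to the standards too. If that is also missing, check triggers, audibility and implant artifact first.

Next, ask whether the deviant was distinct enough. Processor compression and noise reduction can alter modulation, so run a short discrimination test with the same sounds and settings. Anyone near chance needs deeper or slower modulation.

Then inspect artifact and timing. A modulated deviant produces a different implant artifact from the standard, so subtraction won't cancel it. Look for activity centered near the coil, remove it with independent component analysis, and reference away from the implant. Responses can also be later in implant users, and modulation takes a cycle or so to become apparent, so look out to about 350 ms. Set the window from the group average rather than picking each person's best dip.

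For the next recording, aim for 200 to 300 clean deviants. At 15 percent deviants and one sound every 700 ms, presenting 300 takes about 23 minutes. Add a block of the deviant alone so you can subtract physically identical sounds, which also helps cancel artifact.

If you can't record again, analyze mean amplitude at group level and keep the apparent nonresponders in, since dropping them biases the result. If you need a verdict on each teenager, the acoustic change complex to modulation starting within a continuous noise is usually larger and more dependable. Include a full-depth condition, because in directly stimulated adult implant users this response often vanishes at shallower depths that are still encoded, and the same may hold for your teenagers.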